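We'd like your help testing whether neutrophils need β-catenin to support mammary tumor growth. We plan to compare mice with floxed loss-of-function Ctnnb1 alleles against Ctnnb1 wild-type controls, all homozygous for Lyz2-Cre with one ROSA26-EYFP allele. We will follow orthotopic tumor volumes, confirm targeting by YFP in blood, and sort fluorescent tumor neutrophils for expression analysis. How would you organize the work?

First establish whether Ctnnb1 is deleted in the neutrophils inside the tumor. Otherwise, unchanged growth could mean either that the gene is dispensable or that most cells still have it.

Blood fluorescence cannot settle this. In a mammary model using your Cre and reporter arrangement with stabilized β-catenin, only about 20% of tumor neutrophils show YFP, less than in lung. Around half of tumor monocytes and macrophages do, compared with almost all alveolar macrophages. Your allele is different, and results are inconsistent between labs, so you need your own measurement.

1. Grow tumors to the planned endpoint in about three mice of each genotype, plus a Cre-negative mouse.
2. Prepare tumors and lungs identically. Alveolar macrophages are your positive control, and the Cre-negative animal sets a separate YFP cutoff for each population in each organ.
3. Identify live CD11b+Ly6G+ cells before looking at YFP. This population may include granulocytic suppressor cells.
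4. If labeling is high, plan sort yields from the measured fraction. If it is low, try sorting on surface markers alone.
5. Measure the recombined Ctnnb1 fraction by quantitative PCR on genomic DNA from marker-sorted cells, normalized to an unaffected locus. A dark cell may have either an intact or a deleted gene.

Comparing YFP-positive mutant and control cells at matched Cre and reporter dosage works for alveolar macrophages, but has not been shown to work for sparsely labeled tumor populations. Lyz2-Cre also acts in monocytes and macrophages, so a growth difference alone would not single out neutrophils.

Hold the large growth cohort until the PCR is done, and launch it if most tumor neutrophil alleles are recombined.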